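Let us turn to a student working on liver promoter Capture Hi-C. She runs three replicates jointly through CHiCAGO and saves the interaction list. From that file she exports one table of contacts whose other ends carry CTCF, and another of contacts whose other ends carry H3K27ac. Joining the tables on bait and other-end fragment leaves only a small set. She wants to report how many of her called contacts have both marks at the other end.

Both tables descend from a single list of calls. Each interaction received its fragment coordinates once, and exporting it did nothing to move them. Her exact join is therefore correct.

You might have hesitated, because a small overlap can mislead when replicates are called separately. Each library then holds its own sparse sample of ligation products, and the same loop can peak on different fragments. That is when we allow nearby matches, often within 20 kb. The benefit differs among labs, so you would check it against your own nearest-call distances.

Here there was no second sampling to shift anything. Allowing 20 kb would pair a CTCF-bearing fragment with a different, acetylated neighbor, which answers another question.

So she should count the unique pairs present in both tables and divide by the number of unique pairs in the parent file. She can verify the count by filtering that file for both marks at once, which must return the same rows. If the fraction is small, few of her called other ends carry both marks.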